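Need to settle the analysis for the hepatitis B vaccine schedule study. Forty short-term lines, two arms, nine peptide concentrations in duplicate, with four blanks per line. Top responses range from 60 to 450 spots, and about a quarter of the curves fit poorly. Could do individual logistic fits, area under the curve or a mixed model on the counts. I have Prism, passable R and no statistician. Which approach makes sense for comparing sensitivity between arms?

I'd use individual logistic fits with sensible constraints, then compare log EC50 between arms. That measures the sensitivity of the bulk of responding cells separately from response size, and you can do it all in Prism.

Fit counts against log concentration, keeping both duplicates. Fix each bottom to the mean of that line's four blanks, leave the top and EC50 free, and share one Hill slope across lines. Estimating only two parameters per line should rescue many of your poor fits. Check the residuals, and check in the well-behaved curves that slopes are similar between arms.

In polyclonal lines, a sensitive minority can add a low-dose tail that fits poorly and barely moves the EC50. Yours may have none, but inspect the raw curves and prespecify a secondary endpoint: the lowest concentration in an unbroken run giving at least twice background before subtraction and five excess spots. Compare arms by Mann-Whitney, treating lines still positive at the bottom dose as tied. Your range of top responses could alone shift this endpoint about sevenfold, so trust a difference only if backgrounds are comparable and the tails persist after scaling each line to its maximum.

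Review the remaining fit failures with arm labels hidden, using rules written down beforehand. Keep noisy curves that have a clear plateau. If responses fall at the highest doses, apply one rule for trimming those points throughout. Curves still rising at the top dose have no reliable EC50, but dropping them would selectively remove your least sensitive lines, so record a lower bound, such as the concentration giving half their largest observed response.

Compare log EC50s with Welch's t test and report the geometric mean ratio with its 95% confidence interval. If some donors contributed several lines, average within donor first. If you have lower bounds, use censored regression instead, which is a short call to survreg in R's survival package with a Gaussian distribution on the log values. Report how many were censored in each arm.

As a further check, compare area under the curve after subtracting background and scaling each line to its maximum. Raw area would mostly reflect your 60 to 450 spot range. A nonlinear mixed model with negative binomial counts becomes worthwhile if many curves remain unstable, but I'd want statistical help for that. Finally, plot log EC50 against the fitted top, to see whether an apparent arm difference is being driven by weak responders.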